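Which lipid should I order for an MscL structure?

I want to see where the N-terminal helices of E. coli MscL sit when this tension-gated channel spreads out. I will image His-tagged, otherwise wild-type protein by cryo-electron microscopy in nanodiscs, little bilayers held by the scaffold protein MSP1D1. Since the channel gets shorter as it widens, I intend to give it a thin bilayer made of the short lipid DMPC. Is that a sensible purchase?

Best answer: Order the long, saturated lipid DSPC. Thickness matching points the wrong way for E. coli MscL in nanodiscs, where DMPC leaves it closed and DSPC gives flattened, partly expanded channels. Get some DOPC too, as a closed control.

Dissolve each lipid in 50 mM sodium phosphate, 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside, pH 7.5. Combine channel, untagged MSP1D1 and lipid at 1:1:80 by moles for 40 minutes at room temperature. Remove detergent overnight with Bio-Beads at 4 °C, then purify on nickel resin.

Image both samples briefly and compare averaged side views. Look for a shorter membrane-spanning region in DSPC, by about a third in the clearest state.

Follow-up: Am I guaranteed to see my helices that way?

Reply: No. DSPC does expand this channel, but particles expand by different amounts, which limits detail. Even tens of thousands of movies may show helices without side chains, and your short helix could be blurred. Make both samples, and book a long session once only the DSPC one looks flattened.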